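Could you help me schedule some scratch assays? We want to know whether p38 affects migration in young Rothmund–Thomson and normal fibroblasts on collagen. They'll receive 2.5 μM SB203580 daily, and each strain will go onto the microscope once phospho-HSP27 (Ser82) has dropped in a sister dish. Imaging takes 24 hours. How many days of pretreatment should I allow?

Your start date hangs on a marker two steps removed from the drug's target. Anything that other pathways can also maintain may stay high after the target shuts down, so waiting longer needn't help.

That can happen in Rothmund–Thomson fibroblasts: phospho-HSP27 can hold steady with p38 blocked, even though it drops in normal cells. The evidence is sparse and the reason unknown, but you risk imaging the controls promptly while properly inhibited patient cultures grow old waiting.

Give every strain the same pretreatment, and test that interval in a pilot before booking. Blot paired, cycling vehicle and drug cultures for total MK2, which p38 phosphorylates directly, separating 45–50 kDa well. Book the microscope once every strain shows a doublet in vehicle and loses just the upper, activated band in drug. Don't add days or raise the dose to chase phospho-HSP27.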